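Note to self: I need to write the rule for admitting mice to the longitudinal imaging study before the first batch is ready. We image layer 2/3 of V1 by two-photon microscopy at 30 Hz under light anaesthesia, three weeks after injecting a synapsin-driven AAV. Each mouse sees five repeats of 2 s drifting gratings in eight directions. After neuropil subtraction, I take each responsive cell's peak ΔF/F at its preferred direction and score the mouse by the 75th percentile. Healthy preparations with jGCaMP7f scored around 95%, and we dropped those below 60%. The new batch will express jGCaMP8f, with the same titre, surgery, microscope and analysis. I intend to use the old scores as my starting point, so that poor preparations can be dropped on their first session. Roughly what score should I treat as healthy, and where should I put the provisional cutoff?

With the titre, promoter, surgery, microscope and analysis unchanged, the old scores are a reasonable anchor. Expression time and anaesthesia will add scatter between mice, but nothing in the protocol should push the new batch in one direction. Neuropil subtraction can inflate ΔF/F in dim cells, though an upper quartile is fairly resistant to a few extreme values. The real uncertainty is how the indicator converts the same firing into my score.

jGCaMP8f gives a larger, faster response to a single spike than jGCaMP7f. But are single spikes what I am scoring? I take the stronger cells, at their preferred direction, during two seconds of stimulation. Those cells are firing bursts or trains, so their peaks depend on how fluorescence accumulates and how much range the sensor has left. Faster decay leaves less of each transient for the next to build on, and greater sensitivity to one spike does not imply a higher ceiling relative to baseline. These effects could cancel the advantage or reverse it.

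Frames also arrive only every 33 ms, so brief peaks can fall between them. How far does all this move the score? Kinetics alone will not give me a dependable factor, so I have to lean on what has been measured with these indicators, though the evidence is limited. With gratings imaged at 30 Hz in anaesthetised V1, jGCaMP8f gives only about 0.4 times the peak of jGCaMP7f. That figure is approximate, and the shares due to sampling and reduced build-up are unclear.

Scaling 95% by 0.4 gives 38%, and scaling my old cutoff gives 24%. Keeping 60%, or trimming it slightly, would therefore risk rejecting nearly every healthy mouse.

I will treat about 35 to 40% as healthy and put the provisional cutoff near 25%. The ratio tells me nothing about scatter between animals, so I will check it against the first few jGCaMP8f mice with clear windows and normal-looking cells, and derive the final limit from healthy animals as they accumulate. Until then, a mouse just below the line gets a second session before I drop it.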